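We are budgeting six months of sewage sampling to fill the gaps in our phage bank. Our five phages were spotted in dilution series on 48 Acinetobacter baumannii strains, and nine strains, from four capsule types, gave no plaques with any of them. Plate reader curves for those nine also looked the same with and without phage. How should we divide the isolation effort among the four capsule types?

Some of those gaps may already be filled. An A. baumannii strain can support a phage in liquid while showing neither plaques nor reduced growth, so both of your assays could have missed the same hosts. Checking the 45 combinations costs little beside six months of sampling.

1. Secure a readout for each phage. You need a separate strain on which it makes countable plaques. The propagation host may not serve, and capsule-deficient mutants are worth trying. Without such an indicator, you cannot interpret a negative.
2. Set up each combination in triplicate, using overnight culture diluted 1:100 in 6 ml LB and about 10^4 PFU/ml of phage. Incubate with shaking at 37°C.
3. Add three controls. A known host shows that the phage is active, a cell-free tube measures leftover input, and a phage-free culture reveals anything the strain releases against the indicator.
4. Subculture 1:100 each day over three days of growth. Sample ahead of every subculture and on the last day.
5. Remove cells with a filter, or with chloroform for phages that tolerate it, and count plaques on the indicator.
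6. Compare the counts with the most that input could explain, P0/100^k, where P0 is the starting titre and k is the number of transfers. Here that ends near 1 PFU/ml, and the limit for a 5 µl spot is 200 PFU/ml.

Sustained, detectable titres well over carryover show replication, provided the controls behave. Disappearance, with good amplification on the known host, means no infection was detected. Retest delayed or lone positives from the original stock in case mutants are responsible. Store these calls beside the plate scores.

Evidence on how often lawns miss hosts is thin, so let your own results set the budget. Give priority to capsule types with strains on which nothing replicates. If the bank is meant for therapy, strains that amplify a phage without being suppressed still need better candidates.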